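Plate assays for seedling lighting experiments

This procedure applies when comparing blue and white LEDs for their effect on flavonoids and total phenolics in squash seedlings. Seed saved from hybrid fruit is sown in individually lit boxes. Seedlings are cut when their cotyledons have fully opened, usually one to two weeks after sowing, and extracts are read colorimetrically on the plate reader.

1. Set early and late harvest windows beforehand, and extract each box's cohorts separately. Arrival time may affect composition more than treatment does, even at matching stages.
2. Record each cohort's dry mass, because a shifted mixture can mimic a lighting effect.
3. Fit light × cohort with box random, and compare lights within cohorts, because their responses may differ.
4. Pilot each lot, since evidence beyond salted melon is lacking. Pool only if individual compounds and responses agree by HPLC, as similar totals can hide opposing differences.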